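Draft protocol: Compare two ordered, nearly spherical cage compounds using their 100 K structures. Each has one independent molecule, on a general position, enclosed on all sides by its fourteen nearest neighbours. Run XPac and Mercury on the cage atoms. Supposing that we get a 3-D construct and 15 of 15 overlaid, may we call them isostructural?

Comments: A small sample is speaking for a whole crystal, which misleads if differences can lie outside it. XPac can match only alternate molecules, and fifteen elongated molecules can occupy one double layer, leaving stacking untested. Such cases need a construct covering every molecule and a complete overlay of 20 to 30.

Your cluster, however, contains the neighbours in every direction, and symmetry gives every molecule equivalent surroundings. A differing neighbour or shifted layer would spoil the overlay, so the conclusion would hold.

1. Run XPac with its default tolerances.
2. Overlay the usual 15 molecules, allowing molecular differences.
3. If both match as supposed, report isostructurality with the dissimilarity index, count, RMSD, atoms and tolerances.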